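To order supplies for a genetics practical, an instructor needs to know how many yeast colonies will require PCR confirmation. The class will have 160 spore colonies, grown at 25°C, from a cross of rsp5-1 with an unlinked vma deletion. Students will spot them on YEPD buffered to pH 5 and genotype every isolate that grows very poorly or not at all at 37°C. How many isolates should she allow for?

Independent segregation gives four equally frequent genotypes, assuming equal spore survival. The expected count is therefore 160 × k/4, where k is the number of genotypes that barely grow.

Counting both rsp5-1 classes gives k = 2, or 80 isolates. However, pH 5 YEPD suppresses rsp5-1, so the single mutant grows at 37°C, as do wild type and the vma mutant. Only the double mutant grows very poorly. Thus k = 1, and she should expect about 40.

Suppression has not been widely tested across backgrounds, so before ordering she should spot the rsp5-1 parent and wild type on buffered and plain YEPD at both temperatures.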